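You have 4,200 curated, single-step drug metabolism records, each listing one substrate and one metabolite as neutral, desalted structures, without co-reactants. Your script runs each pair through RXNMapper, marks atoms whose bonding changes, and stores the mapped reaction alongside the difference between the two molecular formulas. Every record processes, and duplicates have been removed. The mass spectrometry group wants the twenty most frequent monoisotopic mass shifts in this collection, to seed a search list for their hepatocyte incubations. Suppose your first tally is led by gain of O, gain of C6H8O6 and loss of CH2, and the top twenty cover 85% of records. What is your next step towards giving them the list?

The group needs mass differences between substrates and metabolites, and each record already stores a formula difference. A monoisotopic shift follows directly from that difference, so the question is whether anything upstream could have distorted it.

The missing co-reactants could trouble RXNMapper, since a glucuronide contains atoms with no source on the substrate side. Some marked atoms may therefore be wrong even though every record processed. However, the formulas come from the structures themselves, and no reassignment of atoms can change them. Auditing the maps would matter for predicting sites of metabolism, but it would not alter this list.

Counterions and inconsistent protonation could create false shifts, but the structures are neutral and desalted. Duplicates have been removed, and single-step records should not introduce accidental combinations of transformations. Hydroxylation and N-oxidation will fall into the same bin, which is appropriate because an accurate mass search cannot distinguish them either.

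The leading entries also make chemical sense. Gain of O is oxidation at +15.9949 Da, gain of C6H8O6 is glucuronidation at +176.0321 Da, and loss of CH2 is demethylation at −14.0157 Da. Their signs indicate that the subtraction runs the right way. The remaining 15% plausibly includes cleavages whose shifts depend on the particular drug, and such a tail is acceptable in a seed list. Hepatocytes can also produce sequential metabolites, so the 85% describes this collection and does not forecast coverage of their incubations.

I will convert the signed formula differences to masses using monoisotopic element values, rank them by record count, and send the top twenty now. Each row will give the formula change, the shift to four decimal places, the count and percentage, and a likely transformation name. My one precaution is to mark any zero shift as an isomerisation that mass alone cannot separate from the parent. The table will be labelled as neutral, single-step shifts, to be applied to the parent ion with the same adduct. I am very confident that this answers their request without further work on the mapping.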